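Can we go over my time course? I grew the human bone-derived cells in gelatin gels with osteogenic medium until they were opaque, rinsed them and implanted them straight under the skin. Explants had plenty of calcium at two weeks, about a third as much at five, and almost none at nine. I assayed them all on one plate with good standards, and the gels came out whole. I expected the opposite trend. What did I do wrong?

Probably nothing went wrong technically. Your assay and recovery sound reliable, so the implants most likely resorbed their culture mineral for lack of an osteoinductive factor such as BMP-2. Subcutaneous tissue supplies little osteogenic stimulus, and gelatin alone rarely sustains bone formation, so even well-differentiated constructs can lose their mineral within weeks. The mechanism is uncertain, but these may contribute:

1. The opacity was largely precipitated calcium phosphate, which then dissolved or was cleared. This is common with 10 mM beta-glycerophosphate. Try 2 to 5 mM, and check alkaline phosphatase and osteocalcin before implanting.
2. The cells died, leaving nothing to replace the mineral. Dense, mineralized gels limit diffusion, so use porous gels 1 to 2 mm thick and implant after one to two weeks of induction. Human cells also need an immunodeficient host, such as NSG mice.
3. Host cells actively resorbed the deposits. A slowly resorbing hydroxyapatite/tricalcium phosphate carrier lasts longer and supports bone formation.

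The quickest check is to stain any spare explants with H&E, a human-specific nuclear marker and TRAP. Absent human cells indicate poor survival, TRAP-positive cells on deposits suggest resorption, and mineral without organized matrix suggests precipitation.

Next time, if you need lasting mineral or bone, add about 1 to 2 µg of BMP-2 per gel at implantation, keeping a group without it. BMP-2 also recruits host cells, so use the human marker to see whose bone forms. Otherwise, finish by about week 3, checking that window with weekly CT or harvests. Either way, include day 0 and cell-free samples. If you use the ceramic carrier, measure bone histologically, since ceramic swamps a calcium assay.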